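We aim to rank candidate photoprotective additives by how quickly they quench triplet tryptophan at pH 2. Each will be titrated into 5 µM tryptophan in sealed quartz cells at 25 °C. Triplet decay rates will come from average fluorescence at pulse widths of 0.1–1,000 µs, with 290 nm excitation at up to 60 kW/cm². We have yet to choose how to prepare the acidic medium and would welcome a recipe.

The medium sets both where a protonation equilibrium lies and how quickly it recovers from a disturbance. That speed matters whenever the measuring light itself pushes a probe between states of different brightness. A fast adjustment is over before the measurement begins, whereas a slow one gets fitted as part of the reaction of interest.

The simplest recipe, water and HCl, leaves tryptophan exchanging protons on about the triplet's timescale. Its fluorescence then grows over 0.5–10 µs, probably because excitation favours the bright zwitterion over the dim cation. This hides triplet relaxation even in your additive-free control. I also suspect that any additive able to carry protons would, at millimolar levels, uncover some of the hidden decay, scrambling your ranking.

I recommend 40 mM HEPES throughout. Few would pick it for pH 2, but it reduces the growth to a negligible level, evidently by shortening proton exchange to some 30 ns. For each 50 mL, dissolve 0.477 g, add the tryptophan and additive, titrate with HCl, and make up to volume. Tris at 40 mM is an alternative, though its support comes from lower irradiances. Validate the medium with a 0–40 mM series at 60 kW/cm², looking for a shape that no longer depends on buffer. Then hold that concentration fixed in every sample and control.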